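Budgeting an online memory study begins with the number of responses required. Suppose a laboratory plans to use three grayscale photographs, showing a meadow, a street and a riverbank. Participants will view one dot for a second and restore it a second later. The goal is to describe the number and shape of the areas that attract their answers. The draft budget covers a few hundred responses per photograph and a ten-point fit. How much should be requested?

Request about 30,000 responses. Remembered positions passed between people form graded clusters that, in scenes, even 20 prototypes fit poorly, so ten preset points cannot meet this goal.

Pay instead for serial reproduction, in which each answer becomes another participant's stimulus. Each photograph needs about 500 uniformly seeded chains of about 20 iterations, or roughly 10,000 responses. Far fewer people are needed, because one person can contribute once to many chains. Confirm that the distribution has settled, apply Gaussian smoothing at 0.04 of image size, and publish the complete map, giving exposure time and smoothing alongside any count.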